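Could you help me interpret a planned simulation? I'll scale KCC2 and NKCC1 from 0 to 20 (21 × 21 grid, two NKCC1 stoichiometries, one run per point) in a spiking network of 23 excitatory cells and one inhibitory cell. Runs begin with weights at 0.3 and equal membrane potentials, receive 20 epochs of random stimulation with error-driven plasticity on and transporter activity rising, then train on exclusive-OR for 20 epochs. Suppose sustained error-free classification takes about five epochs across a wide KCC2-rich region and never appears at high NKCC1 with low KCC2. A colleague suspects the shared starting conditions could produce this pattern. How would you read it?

Your colleague's concern needs the starting state to survive until exclusive-OR training and to decide which transporter settings succeed. Equal membrane potentials should be forgotten within a few membrane time constants. Uniform weights could last longer, since identical cells can remain redundant, but 20 epochs of random stimulation with plasticity should break that symmetry unless the cells receive identical inputs and updates. Each run should therefore enter training with its own reshaped weights. The value 0.3 could shift the boundary or the learning time somewhat, but it is unlikely to create a broad division that follows transporter balance.

The transporters offer a much more direct explanation. KCC2 extrudes chloride and keeps GABA inhibitory, whereas high NKCC1 with little KCC2 loads chloride and makes GABA depolarising. Exclusive-OR requires the response to two active inputs to fall below the response to either alone, which in this network should depend on the single inhibitory cell. If that cell becomes effectively excitatory, different starting weights are unlikely to restore the missing suppression. The same imbalance might also distort weights during random stimulation, but that would itself be a transporter effect.

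I would read the map as showing that, in this model, learning requires enough chloride extrusion for effective inhibition, and takes about five epochs once that is met. The broad regions are the finding, while the exact boundary and epoch count belong to your parameter choices, and failure means failure within 20 epochs. Plotting the GABA reversal potential relative to spike threshold should help explain the boundary and any shift between stoichiometries.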